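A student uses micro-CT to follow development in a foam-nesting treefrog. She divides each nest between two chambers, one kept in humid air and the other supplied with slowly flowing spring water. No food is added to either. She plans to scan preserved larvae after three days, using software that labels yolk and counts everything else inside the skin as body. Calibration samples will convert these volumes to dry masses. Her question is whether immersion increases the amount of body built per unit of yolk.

Question 1. Why might the scans give a misleading answer?

Water brings microbes and debris within reach, and biofilm grows on chamber walls. Within two days, unfed larvae can have loaded guts and be producing feces, although siblings in air are still crammed with yolk. Her software would count undigested matter as body, along with any tissue made from digested matter. When these make up a fraction f of the gain, apparent efficiency equals true efficiency divided by (1 − f). A share of one quarter would raise it by a third. Shrinking yolk does not settle the matter, since rapid yolk use and ingestion can occur together.

Question 2. What must she do before interpreting the volumes?

Her essential task is to inspect the guts in both chambers. She should collect larvae when each nest is divided and then at matching ages, starting within the first day, since visible yolk may be gone by the second. Every specimen should be photographed from underneath with a dissecting microscope before staining, and opaque bellies should be opened after scanning. She should grade yolk, foreign contents and feces independently, using the air-held siblings for comparison. The first foreign material closes the period usable for yolk claims. To lengthen it, she can try rinsing larvae, filtering the supply and swapping chambers often, then verify the guts again.

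Question 3. What can she then calculate and conclude?

Within that period, she calculates efficiency for each nest and treatment as dry tissue gained over dry yolk lost. Gut contents stay out of both labels, with special care where yolk sits within the coils. Digitally erasing them from later scans cannot remove tissue built from food. A size lead that precedes ingestion supports a difference in yolk use. With a later lead or unreadable guts, she reports greater growth in water and names both explanations. Evidence for this ingestion is descriptive and confined to one frog species, and a full gut does not prove that feeding caused growth.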